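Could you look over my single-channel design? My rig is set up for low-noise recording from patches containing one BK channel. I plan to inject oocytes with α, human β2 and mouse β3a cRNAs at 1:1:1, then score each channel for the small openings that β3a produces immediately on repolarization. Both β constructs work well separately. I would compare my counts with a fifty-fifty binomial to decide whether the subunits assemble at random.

Change the injections before collecting patches. In oocytes, human β2 has roughly a fourfold or greater advantage over mouse β3a, so equimolar mixes behave essentially like β2. This happens even though β3a expresses well alone and inactivates two to three times faster. Your binomial predicts one pure β2 channel in sixteen, whereas a fourfold advantage gives about two in five. You could wrongly reject random assembly.

1. Make the β cRNAs in parallel and stay with those stocks and one oocyte batch. Keep β2:α near 1:1, and use 4, 8, 12 and 24 times as much β3a as β2. Include each β alone.
2. Replace your one-half with p = sQ2/(sQ2 + Q3). The Q values are injected amounts, and s is a single fitted β2 advantage.
3. Estimate s from inside-out patches with many channels, using larger pipettes. Alternate timed exposures to 0.05 mg/ml trypsin in zero calcium with steps to +160 and then −160 mV in 10 µM calcium. Finish the digestion, and express steady current as a fraction f of its final value.
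4. Obtain τ2 and τ3 by fitting the controls to [1 − exp(−t/τ)]^n. Look for n near four and β2 digestion about seven times slower, since similar rates would defeat the test.
5. Write a = exp(−t/τ2) and b = exp(−t/τ3). Fit all mixes at once, varying only s, to [1 − pa − (1 − p)b]^4 for mixing and p(1 − a)^4 + (1 − p)(1 − b)^4 for segregation. Inspect every mix's residuals. Slow tail amplitude against f should also curve under mixing.
6. Now collect single channels near 1:8, with at least 40 sweeps apiece. Expect immediate, reduced-conductance tail openings in over 90% of sweeps for pure β3a and none for pure β2. Channels falling between them indicate coassembly.

Even good agreement will not prove independence. The cause of the advantage is unknown, so measure it again if you change subunits or host cells.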